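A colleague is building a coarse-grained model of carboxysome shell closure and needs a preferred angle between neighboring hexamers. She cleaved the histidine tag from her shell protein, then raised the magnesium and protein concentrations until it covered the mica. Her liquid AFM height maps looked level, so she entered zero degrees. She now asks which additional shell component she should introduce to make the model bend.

The zero needs checking before another component goes in. Her maps describe protein stuck directly to mica, where adhesion may overpower a weak preference for bending. Removing a cationic tag can eliminate binding, and compensating with magnesium and concentration can give level sheets from a protein capable of curving. Her model could therefore credit a second component with something the hexamer does itself.

She should image the uncleaved construct, whose tag and linker can act as a flexible anchor. About 50–100 ng in phosphate at pH 6.5, without divalent cations, is a suitable start, since mild acidity helps charge the histidines. Over the next hour she should find separate islands, confirm that they stand somewhat higher than one hexamer, and obtain their slopes from arctan(rim rise / horizontal distance).

That slope is not itself the angle between neighbors, nor proof of bending in cells. The flattening explanation is also provisional, so a different linker is a worthwhile check. If curvature persists, she should explore nonzero angles. If tethered patches remain level, zero becomes more defensible.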